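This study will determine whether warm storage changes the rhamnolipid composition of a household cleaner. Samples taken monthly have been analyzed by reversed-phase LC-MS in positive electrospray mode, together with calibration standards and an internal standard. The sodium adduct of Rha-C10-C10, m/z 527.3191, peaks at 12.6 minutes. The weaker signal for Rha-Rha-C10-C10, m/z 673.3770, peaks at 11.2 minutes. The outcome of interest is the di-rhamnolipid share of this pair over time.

**Identification.** A weak di-rhamnolipid signal is suspect when it shares the apex and shape of the corresponding mono-rhamnolipid peak, because electrospray can apparently add a rhamnose as well as remove one. Here the heavier compound elutes 1.4 minutes earlier, in the expected order. It cannot have formed in the source from mono-rhamnolipid that was still on the column. Both compounds will therefore be counted, and no additional source experiments are needed.

**Quantification.** We will integrate each ion at its own retention time and divide its area by that of the internal standard. Each ratio will be converted to a molar concentration with that compound's calibration curve, since the two may respond differently. Samples above the calibrated range will be diluted and reinjected.

**Comparison.** The di-rhamnolipid share will be calculated as D/(D + M), where D and M are the di- and mono-rhamnolipid concentrations. We will plot this share against storage time and report its change with a confidence interval based on replicate bottles, alongside both concentrations.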